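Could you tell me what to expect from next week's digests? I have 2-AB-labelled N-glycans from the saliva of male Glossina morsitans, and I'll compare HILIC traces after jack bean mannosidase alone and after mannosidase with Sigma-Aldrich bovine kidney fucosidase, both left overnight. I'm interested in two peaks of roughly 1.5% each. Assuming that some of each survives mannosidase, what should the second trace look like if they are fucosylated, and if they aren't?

A quick reading would call both peaks fucosylated if they vanish, but they may vanish either way. Minor tsetse glycans with terminal GlcNAc and no fucose also disappear under that treatment.

Add a tube containing β-N-acetylglucosaminidase as its only enzyme, and compare it with an undigested control. Losing a peak there indicates terminal GlcNAc. Then measure the undigested glycans by mass spectrometry, as either could carry fucose too. Fucose adds 146 Da and GlcNAc adds 203 Da. Assign fucose only where the composition contains it.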